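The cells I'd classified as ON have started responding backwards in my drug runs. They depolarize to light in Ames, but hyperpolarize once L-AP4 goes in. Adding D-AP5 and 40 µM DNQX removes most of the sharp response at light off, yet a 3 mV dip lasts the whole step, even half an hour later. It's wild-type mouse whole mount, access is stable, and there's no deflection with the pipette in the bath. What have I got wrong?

Probably nothing: L-AP4 can unmask OFF input in true ON cells. I'd test the remaining dip in this order:

- Residual OFF transmission is likeliest, since some light-off response survives. DNQX is competitive, and 40 µM may partly spare GluK1 kainate receptors on OFF bipolar cells, leaving excitation that light withdraws. Add the GluK1 antagonist ACET (1 µM). Results vary between labs, so check that the dip flattens in the same cell. Failing that, try fresh 100 µM DNQX.
- Melanopsin cells may drive inhibition through electrically coupled amacrine cells. Suspect this if the dip survives ACET, is slow, needs bright blue light and lingers afterwards. Try 10 µM gabazine, 50 µM TPMPA and 1 µM strychnine, then 100 µM meclofenamic acid separately.

The quickest check is a dim step, since a prompt dip implicates rods or cones. If it's still unclear, voltage clamp the cell: reversal near the chloride potential indicates direct inhibition. Keep your ON classification, and confirm stratification with a dye fill.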